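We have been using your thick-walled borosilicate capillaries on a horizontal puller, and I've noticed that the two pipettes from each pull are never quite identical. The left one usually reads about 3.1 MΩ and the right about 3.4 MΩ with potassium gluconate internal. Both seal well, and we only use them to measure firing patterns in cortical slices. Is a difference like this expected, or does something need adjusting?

Yes, that difference is expected, and nothing needs adjusting. The two halves of a horizontal pull are rarely identical, because small asymmetries in filament position, airflow or the pulling mechanism shape each tip slightly differently. A gap of about 10% that consistently favours one side is typical of this and doesn't suggest a fault in the glass.

It won't matter for firing patterns, either. Both 3.1 and 3.4 MΩ suit cortical neurons, and your access resistance after break-in will vary much more from cell to cell than those 0.3 MΩ. Keep using both pipettes, setting bridge balance and capacitance neutralisation for each cell as usual. If you compare experimental groups, just avoid saving the left pipettes for one group and the right for another.

I would only revisit the puller if the gap grew to around 1 MΩ or one side stopped sealing well. In that case:

1. Check that the capillary sits in its grooves and is clamped evenly, since slipping makes pulls uneven.
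2. With the filament cold, check that it is undistorted, centred around the glass and aligned over the air jet, if your puller has one.
3. After moving or replacing the filament, rerun the ramp test or equivalent heat calibration before changing your program.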